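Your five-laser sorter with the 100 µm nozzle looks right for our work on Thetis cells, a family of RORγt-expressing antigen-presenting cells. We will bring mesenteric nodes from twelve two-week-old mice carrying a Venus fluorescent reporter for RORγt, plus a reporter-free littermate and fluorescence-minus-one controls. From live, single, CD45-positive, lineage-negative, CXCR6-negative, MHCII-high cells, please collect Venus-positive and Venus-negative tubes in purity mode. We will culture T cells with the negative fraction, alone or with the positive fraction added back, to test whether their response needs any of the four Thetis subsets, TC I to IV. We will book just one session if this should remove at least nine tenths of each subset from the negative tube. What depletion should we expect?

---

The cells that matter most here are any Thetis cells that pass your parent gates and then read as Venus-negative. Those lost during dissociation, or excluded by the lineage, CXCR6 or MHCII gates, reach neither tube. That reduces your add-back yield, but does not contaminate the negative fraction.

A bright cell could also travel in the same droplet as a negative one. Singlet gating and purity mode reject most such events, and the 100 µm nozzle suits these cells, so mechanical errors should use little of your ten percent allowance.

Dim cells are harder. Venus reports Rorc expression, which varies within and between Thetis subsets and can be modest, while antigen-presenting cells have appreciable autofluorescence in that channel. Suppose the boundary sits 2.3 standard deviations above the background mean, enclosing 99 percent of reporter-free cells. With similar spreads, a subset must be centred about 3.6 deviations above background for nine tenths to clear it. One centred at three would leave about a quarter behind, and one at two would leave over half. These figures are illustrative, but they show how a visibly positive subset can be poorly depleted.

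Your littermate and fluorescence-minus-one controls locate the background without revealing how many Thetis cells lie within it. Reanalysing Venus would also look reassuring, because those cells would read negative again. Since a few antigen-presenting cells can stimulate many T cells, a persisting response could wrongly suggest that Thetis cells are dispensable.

What matters, then, is where each of the four really lies relative to background in two-week-old mesenteric nodes. Arithmetic stops helping at this point, and the rest comes from the limited experimental evidence on Thetis cells. TC II to IV are usually bright enough to gate by reporter, but close to half of TC I look negative. That share may differ with another reporter, age or tissue. Sorting again would not remove them, so you need an independent marker, and among your MHCII-high cells NCAM1 identifies TC I whatever their Venus signal.

I would forecast only about twofold depletion of TC I, against the tenfold you require. Book once the panel includes NCAM1, and direct all NCAM1-positive cells into the positive tube along with the Venus-positive ones. Check a spare sample first, using a fluorescence-minus-one boundary to see how many NCAM1-positive cells your original negative gate would have kept. I have little doubt that the carryover would be substantial, though the figure is approximate and the added marker cannot guarantee ninety percent for all four.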